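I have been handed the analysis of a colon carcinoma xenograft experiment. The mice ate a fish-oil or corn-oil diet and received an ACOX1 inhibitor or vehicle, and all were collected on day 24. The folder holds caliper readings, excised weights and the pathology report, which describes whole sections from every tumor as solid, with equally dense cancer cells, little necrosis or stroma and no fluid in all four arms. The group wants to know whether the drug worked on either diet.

Can I trust size here? On a fish-oil-rich diet, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma preserve the bulk. Efficacy then has to rest on non-necrotic, pan-keratin-positive cells across whole sections. But these tumors have already been examined throughout, and their composition is alike in every arm, so a gram represents about the same amount of cancer in each. I will use the weights, comparing drug with vehicle within each diet and testing the diet-by-drug interaction on log weight. The caliper readings will supply the growth curves.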